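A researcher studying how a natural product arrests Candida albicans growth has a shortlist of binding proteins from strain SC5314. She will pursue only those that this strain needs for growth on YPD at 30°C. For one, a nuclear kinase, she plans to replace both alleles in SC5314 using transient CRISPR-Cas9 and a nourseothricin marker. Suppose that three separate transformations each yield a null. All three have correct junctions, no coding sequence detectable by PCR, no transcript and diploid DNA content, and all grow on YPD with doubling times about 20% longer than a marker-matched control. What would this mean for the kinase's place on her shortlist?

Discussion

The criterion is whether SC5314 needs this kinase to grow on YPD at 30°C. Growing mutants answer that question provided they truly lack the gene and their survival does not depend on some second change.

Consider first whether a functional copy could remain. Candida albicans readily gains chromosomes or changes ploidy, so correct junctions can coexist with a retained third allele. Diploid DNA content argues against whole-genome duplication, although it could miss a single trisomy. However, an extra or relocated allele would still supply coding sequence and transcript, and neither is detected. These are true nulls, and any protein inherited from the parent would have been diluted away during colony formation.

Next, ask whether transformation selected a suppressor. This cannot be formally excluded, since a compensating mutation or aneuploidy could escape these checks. So could loss of heterozygosity, which need not alter DNA content at all. That matters because SC5314's homologs differ, and all three isolates went through the same cut on the same chromosome, followed by the same demand to survive without the kinase. Repair could repeatedly make linked variants homozygous, and if that permits survival, those are the only nulls she would recover. Their agreement therefore establishes neither that the parent can spare the gene nor that its loss causes the 20% longer doubling time.

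How likely this is for her kinase is unknown, but it should stay listed until she has sequenced the nulls alongside their immediate parent and the marker-matched control. Long runs where allele fractions move from one half to zero or one in every null would leave essentiality open. Nulls with parental heterozygosity and otherwise clean genomes would let her remove it.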